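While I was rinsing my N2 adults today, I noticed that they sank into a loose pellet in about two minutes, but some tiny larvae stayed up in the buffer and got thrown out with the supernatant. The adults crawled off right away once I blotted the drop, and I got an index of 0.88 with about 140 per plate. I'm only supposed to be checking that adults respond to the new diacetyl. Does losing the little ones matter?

No, losing them doesn't matter, and it actually helps. Adults sink much faster than small larvae, so letting them settle and removing the supernatant is a standard way to enrich for the animals you want. Larvae would only make the plates harder to count.

The rest sounds right too. A loose pellet in two minutes is normal, crawling off promptly shows the adults handled the wash well, and 140 per plate is within the usual 100 to 200. An index of 0.88 is strong attraction, so your adults clearly respond to the new diacetyl.

Record the lot number and dilution with your result, keep the bottle tightly capped in a fridge rated for flammables, and carry on rinsing the same way.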